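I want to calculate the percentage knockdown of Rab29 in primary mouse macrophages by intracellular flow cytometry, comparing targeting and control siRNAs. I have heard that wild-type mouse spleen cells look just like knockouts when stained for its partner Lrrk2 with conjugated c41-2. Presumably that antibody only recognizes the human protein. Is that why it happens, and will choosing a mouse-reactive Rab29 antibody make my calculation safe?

A hasty calculation could report no knockdown in cells that have lost nearly all their Rab29. Mouse reactivity does not prevent this. The cause of the Lrrk2 failure is established: wild-type spleen cells have too little protein for that stain. The same antibody detects mouse Lrrk2 in overexpressing WT-Lrrk2 BAC mice.

Let control cells give fluorescence C = B + S, where B is background and S is specific signal. Removing a fraction d of the protein gives T = B + (1 − d)S. Measuring B in knockout macrophages processed alongside yields:

d = (C − T) / (C − B).

When S is lost in the noise, the denominator is effectively zero and d is meaningless.

Whether Rab29 is that faint depends on its own abundance and your antibody. Titrate the stain on macrophages from two or three wild types and Rab29 knockouts in one run, including cells that overexpress mouse Rab29. Use the formula if the wild types separate. If only the overexpressing cells do, try a knockout-controlled immunoblot, since your question concerns native protein. Run this check before transfecting.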